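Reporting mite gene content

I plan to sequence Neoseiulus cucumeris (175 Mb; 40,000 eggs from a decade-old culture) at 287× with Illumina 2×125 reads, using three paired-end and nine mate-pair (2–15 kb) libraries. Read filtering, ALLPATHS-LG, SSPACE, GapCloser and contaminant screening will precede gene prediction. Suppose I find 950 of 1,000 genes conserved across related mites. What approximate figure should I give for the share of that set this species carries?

The observed recovery is 950 out of 1,000, or 95%. Whether that describes the species depends on how often the assembly hides genes that are present or supplies genes that are not.

The first concern is that short reads can leave genes broken or missing. At 287×, random gaps in coverage are negligible, so losses would come mainly from repeats, extreme base composition or divergent haplotypes. A 175 Mb genome is fairly compact, conserved coding sequences lie mostly in unique DNA, and mate pairs of 2–15 kb followed by gap closing should bridge most ordinary repeats. Pooling 40,000 eggs introduces multiple haplotypes, but a decade in culture has probably reduced their diversity, and uncollapsed alleles often appear as duplicates, which leave a presence count unchanged.

The result itself also limits the size of this problem. Only 50 genes are unaccounted for, so even if assembly or gene prediction had missed every one, the true share would be just five percentage points higher. Some of those 50 probably are technical misses. That matters for a claim that a particular gene has been lost, which would need a search of the raw reads, but it leaves the overall picture intact.

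In the other direction, conserved genes from prey mites could be credited to the predator. Eggs contain no gut meal, however, and contaminants are screened out. To inflate the figure by even one point, foreign DNA would have to assemble, pass screening and supply ten of the very genes that the mite lacks, which is unlikely.

The figure to give is about 95%. Suitable wording is that 950 of 1,000 conserved genes were recovered, with the true share possibly slightly higher because the remaining 50 are undetected and not confirmed losses.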